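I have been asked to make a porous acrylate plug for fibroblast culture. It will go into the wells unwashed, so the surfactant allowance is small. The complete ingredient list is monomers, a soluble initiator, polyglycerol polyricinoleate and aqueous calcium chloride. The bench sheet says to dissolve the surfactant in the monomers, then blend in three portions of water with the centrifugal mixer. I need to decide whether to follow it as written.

Surfactant can destabilize an emulsion that relies on particles, probably by altering their wetting, while a small dose added after all the water can leave pores closed. With particles, I would therefore add it, diluted in monomer, before the last water portion, and shake. Even that timing needs checking, since results differ between labs. But my ingredients include no particles, and the calcium chloride is dissolved. There is no particle wetting to disturb and no shell to penetrate. I will premix the surfactant, use the centrifugal mixer and inspect a fractured plug as usual.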